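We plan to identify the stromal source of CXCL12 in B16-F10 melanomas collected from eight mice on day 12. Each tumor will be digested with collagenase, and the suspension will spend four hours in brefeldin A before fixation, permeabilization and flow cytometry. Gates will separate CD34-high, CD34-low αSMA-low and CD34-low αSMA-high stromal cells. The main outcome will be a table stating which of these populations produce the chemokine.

Pair every permeabilized CXCL12 stain with a surface-only stain of the same digest. In this preparation, CD34-low αSMA-low fibroblasts stain brightly after permeabilization, yet most of their signal is on the cell exterior. Brefeldin A leaves bound protein in place, and an isotype control cannot locate it, so brightness alone cannot decide the table.

After incubation, each digest will be divided. One aliquot will receive anti-CXCL12 while cold and intact, and will be washed before fixation and αSMA staining. The other will receive the same antibody after permeabilization. Each will have its own background control, and both readings will be reported for every subset in every mouse.

Cxcl12 transcript will be assessed in each subset by single-cell RNA sequencing. CD34-high fibroblasts, in which it is enriched, will serve as the reference. Ample transcript will keep a population a candidate producer even if its protein is mainly external.

Any subset with mostly external signal will enter the table as "carrying surface-associated CXCL12", and will be listed as a producer only if the transcript data support it.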